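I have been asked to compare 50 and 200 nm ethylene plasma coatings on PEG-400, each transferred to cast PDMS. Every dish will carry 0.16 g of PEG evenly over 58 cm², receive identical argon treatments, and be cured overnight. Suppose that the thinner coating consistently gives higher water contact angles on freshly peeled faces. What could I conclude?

These are flimsy films loaded while lying on liquid, so poor wetting might reflect what was underneath. Such films probably founder when their wrinkles cannot reach the floor. With PEG, depths above roughly 50 μm leave hydrophobic silicone, which I could misattribute to the coating.

That requires a deep layer, though. Dividing 0.16 g by 1.123 g/cm³ and 58 cm² gives about 25 μm, within the working range of 20–30 μm for both groups.

I can therefore take the ordinary reading: under these conditions, the thinner coating yields a less wettable surface. I'll run the comparison as planned, measure several spots per cast, and report the difference between groups.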